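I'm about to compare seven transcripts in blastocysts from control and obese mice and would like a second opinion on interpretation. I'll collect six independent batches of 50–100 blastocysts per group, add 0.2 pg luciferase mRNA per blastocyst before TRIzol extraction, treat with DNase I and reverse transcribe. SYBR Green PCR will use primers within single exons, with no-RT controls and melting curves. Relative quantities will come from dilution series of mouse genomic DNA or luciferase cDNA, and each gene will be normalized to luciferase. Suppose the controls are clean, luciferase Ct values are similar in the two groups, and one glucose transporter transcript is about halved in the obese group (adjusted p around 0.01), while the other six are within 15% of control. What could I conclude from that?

SYBR Green reports any double-stranded DNA, and single-exon primers can amplify genomic DNA as readily as cDNA. DNase treatment, clean no-RT controls and clean melting curves make genomic DNA or primer dimers unlikely contributors here. Because luciferase is added per embryo before extraction, the normalized signal represents transcript per blastocyst, and its similar Ct values argue against unequal recovery or general inhibition.

The genomic standards could amplify with a different efficiency from embryo cDNA. However, both groups are read from the same curve, so a constant offset cancels and a slope error only rescales the difference. A halving corresponds to about one cycle. If the true amplification factor were 1.8 rather than 2, the ratio would be about 0.56 rather than 0.50. Reducing it to the 15% range would require a factor near 1.2, which is essentially a failed assay. A slope mismatch also cannot create a difference between samples with the same Ct.

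Blastocysts from obese mothers might instead contain fewer cells or less total RNA, which the spike would not correct. If that were the whole explanation, all seven transcripts should fall roughly together, yet six stay within 15%. A shift in stage or lineage proportions could affect one gene more than the others, but would have to be substantial to halve it while sparing the rest. Recording expansion stage and counting cells in parallel embryos would help define that contribution.

The supported conclusion is that maternal obesity is associated with a selective, roughly twofold reduction in this glucose transporter's mRNA per blastocyst. The other six transcripts show no large change, within the limits of their confidence intervals. Whether transcription or mRNA stability is responsible, and whether transporter protein or glucose uptake also falls, would need separate measurements.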